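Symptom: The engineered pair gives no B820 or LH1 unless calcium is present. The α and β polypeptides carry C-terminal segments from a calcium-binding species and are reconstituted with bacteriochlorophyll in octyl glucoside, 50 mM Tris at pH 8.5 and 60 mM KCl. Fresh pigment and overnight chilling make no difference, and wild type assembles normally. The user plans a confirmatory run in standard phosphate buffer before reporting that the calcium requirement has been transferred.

Possible cause: Salt may be concealing weak assembly. Summing molarity times charge squared over all ions and halving gives an ionic strength of about 0.075 M. Marginal constructs can fail without calcium at about 0.06 M. Standard phosphate goes the wrong way, reaching about 0.12 M, and precipitates calcium. Wild type tolerates even that, so it cannot vouch for either buffer.

Remedy: Above all, drop the KCl and work near 0.02 M or lower. Use 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL, untitrated, and count any chelator's ions. With pigment present, step the detergent through 0.9%, 0.75% and about 0.64% to maximize B820. Leave one aliquot alone, give another 5 mM CaCl₂, and give a third 15 mM NaCl to match the added ionic strength. Cool to 4 °C and measure the complexes against free pigment.

Interpretation: If calcium-free bands emerge, report fold enhancement and ionic strength. Otherwise, write "none detected under these conditions." The effect is documented only narrowly, so establish your own limit by restoring salt in steps.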